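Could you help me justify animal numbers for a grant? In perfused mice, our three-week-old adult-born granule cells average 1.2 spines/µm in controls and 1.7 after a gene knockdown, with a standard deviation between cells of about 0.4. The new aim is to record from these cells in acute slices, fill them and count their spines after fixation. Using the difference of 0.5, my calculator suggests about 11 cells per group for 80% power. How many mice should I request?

Revise the expected difference before converting cells into mice. Immature granule cells can show only a little over half their usual density after slicing and filling, even with intense labeling. Spine gains in unpatched CA1 neurons are no reason to expect otherwise.

1. Confirm that your perfused values come from the cell age and dendritic layer you will sample.

2. Multiply both means by 0.56. This predicts 0.67 and 0.95 spines/µm. The ratio remains about 1.4, but the difference becomes 0.28.

3. Recalculate. For 80% power at a two-sided 5% level, cells per group are approximately 16 × (SD ÷ difference)². With an SD of 0.4, you need about 33, three times your estimate. The SD may shrink along with the mean, which would reduce that number, but do not budget on it before measuring it.

4. Show the uncertainty. The factor is thinly supported, and values of 0.75 and 0.4 give about 19 and 64 cells. Your protocol could fall outside that range.

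5. Propose a pilot with standardized time since slicing, filling duration and fixation. Divide its filled mean by the perfused mean, and recalculate with that factor and the pilot SD.

6. Include unpatched labeled cells from those slices. A shortfall against perfused cells points to slicing or fixation, and an additional shortfall in filled cells points to patching or filling.

7. Use one marker at comparable brightness in both groups, since dim labeling also lowers counts.

8. Commit to testing knockdown against control within each preparation, without pooling, and then checking whether the ratios agree.

At three usable cells per mouse, 33 cells means at least 11 mice per group. Cells from one animal are correlated, so multiply by 1 + 2ρ for three cells each, where ρ is the within-mouse correlation, and add the pilot animals.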